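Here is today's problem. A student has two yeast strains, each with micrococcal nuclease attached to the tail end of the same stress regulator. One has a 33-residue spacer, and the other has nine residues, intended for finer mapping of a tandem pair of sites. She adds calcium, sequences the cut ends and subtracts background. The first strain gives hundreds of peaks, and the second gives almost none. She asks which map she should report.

Report the sparse map as the more precise one, and you would label genuinely occupied sites as empty. Remember where the enzyme hangs: from the protein's end, which another domain may prop away from DNA. Nine residues might simply not get there. That mechanism isn't proven, but she can check for lost activity by comparing calcium-dependent smearing on a gel. She should keep the 33-residue spacer and its map. If she needs cuts in different places, she should try moving the enzyme, long spacer and all, to the opposite terminus.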